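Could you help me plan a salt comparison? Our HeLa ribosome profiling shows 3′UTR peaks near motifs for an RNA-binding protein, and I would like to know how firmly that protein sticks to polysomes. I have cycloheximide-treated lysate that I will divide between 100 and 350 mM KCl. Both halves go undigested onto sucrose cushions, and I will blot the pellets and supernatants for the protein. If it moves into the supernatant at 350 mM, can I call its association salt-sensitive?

Yes, provided the ribosomes still pellet. An ordinary salt wash suits this question.

Salt becomes misleading when it is present during micrococcal nuclease digestion and the readout is 3′UTR footprints. Those fragments survive salt but are easily digested away, so their share tends to be higher at 350 mM than at 100 mM and to fall with heavier digestion. Laboratories have had mixed results on this, so check it with a nuclease series at both salts if you return to footprinting. Your lysate reaches the cushion undigested, however, so there is no nuclease treatment for salt to alter.

Go ahead as follows.

1. Clarify the lysate, save an input sample and divide the rest equally. Adjust KCl while keeping volume, magnesium, detergent and cycloheximide the same.
2. Hold both halves on ice for the same time, with RNase inhibitor present to keep the polysomes intact.
3. Layer each onto a cushion containing the matching salt concentration, and spin them together.
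4. Collect each supernatant with its cushion, and resuspend each pellet. Load equivalent proportions of the starting material on the gel.
5. Probe for your protein, a protein from each ribosomal subunit and a soluble marker such as tubulin. The ribosomal proteins should pellet at both salts, while the marker should stay mostly above.
6. Using signals in the linear range, calculate the pelleted fraction as pellet / (pellet + supernatant). Confirm that the two together roughly account for the input.
7. Repeat with independent cultures and compare the paired fractions.

If your protein's pelleted fraction drops while ribosome recovery holds steady, report a salt-sensitive association with the ribosome-containing pellet. Other large complexes also pellet, so confirm co-migration on a sucrose gradient before specifying polysomes. The result will not distinguish binding to the mRNA from binding to the ribosome itself.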